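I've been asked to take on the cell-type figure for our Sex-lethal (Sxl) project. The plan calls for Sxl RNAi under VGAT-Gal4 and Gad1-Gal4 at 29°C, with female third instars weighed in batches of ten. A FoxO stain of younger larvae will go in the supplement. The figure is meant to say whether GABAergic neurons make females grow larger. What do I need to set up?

VGAT-Gal4 stands out, because the characterised line labels insulin-producing cells (IPCs) at third instar and Gad1-Gal4 doesn't. Neither matches GABA staining fully. Sxl promotes female growth in IPCs, so I suspect they carry some of the VGAT effect, though shared brain neurons might carry it. Two sets of light females won't settle that. Nor will normal FoxO, which can miss IPC involvement in young larvae.

I need Ilp2-Gal4 knockdown, then the same cross with Ilp2-lexA::VP16 and lexAOP-Gal80, since that driver has faint nerve cord expression. Rescue would place a requirement in IPCs.

That still wouldn't explain VGAT-Gal4. I'll check our stock with UAS-CD8::GFP and anti-Ilp2, both when growth diverges and late in third instar, beside Ilp2-Gal4 and reporter-only brains. If IPCs are labelled, I'll see whether protecting them rescues this driver too.

Protection can fall short in around a fifth of larvae, so I'll stain for Sxl. Weights need sex-matched no-RNAi and no-LexA controls.

I'll start building stocks now, and label the panels by driver until I can show that GABA-positive cells are responsible.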